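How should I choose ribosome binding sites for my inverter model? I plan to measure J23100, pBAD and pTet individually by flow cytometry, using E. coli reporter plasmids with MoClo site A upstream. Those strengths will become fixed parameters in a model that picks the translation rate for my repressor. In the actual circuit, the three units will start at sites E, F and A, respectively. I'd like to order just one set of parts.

Stabilize the promoter strengths before you fit anything. The four bases left upstream by assembly can move expression by over tenfold, and J23100 behind E and pBAD behind F are both weak combinations. A model fed site A values could recommend far too little repressor translation.

Give each promoter a screened spacer, including pTet. It barely responds to these scars, but the circuit still benefits.

First choose a reporter target, such as a working construct's brightness or tenfold induction. Amplify each reporter by inverse PCR with two phosphorylated primers, each bearing 18 degenerate bases at its 5' end. Blunt ligation then leaves 36 random bases between scar and promoter. Run roughly two 96-well plates of clones per promoter through the cytometer, testing regulated ones with their regulator, both induced and uninduced. Retest and sequence those on target. A spacer merely designed to be neutral is a less dependable substitute.

Fit your model to these spacer-promoter parts. Transfer to different downstream parts isn't established, so use the model to pick a candidate binding site, and measure the assembled inverter before committing to it.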